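Twenty minutes of β-catenin production after fertilization is enough to switch on a sea urchin embryo's skeleton-forming genes, probably because the protein lingers in those cells. Stop production after that, and the genes come on almost normally, although they depend on it. When a fraction of the supply gives the whole response, the response tells you little about the supply.

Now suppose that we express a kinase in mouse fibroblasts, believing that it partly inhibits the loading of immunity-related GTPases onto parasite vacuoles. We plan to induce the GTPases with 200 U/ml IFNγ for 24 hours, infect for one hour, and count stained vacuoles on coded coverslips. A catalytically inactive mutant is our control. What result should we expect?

We are looking for a partial loss from a generous supply, with a test that a small remainder can pass. Such losses tend to vanish. The GTPase that escapes the kinase corresponds to the early β-catenin, and a positive vacuole to an activated gene. So expect similar counts, even if our belief is correct. Heavy induction probably supplies more target than the kinase can handle, and a vacuole with a much thinner coat still counts.

The embryologist can remove the remainder by blocking before fertilization. We have no such switch for our kinase, so we must reduce the supply and improve the measurement. Before accepting a negative, titrate IFNγ from 200 down to 0.1 U/ml in control cells. Compare kinase and mutant on the rising part of the loading curve, including the lowest reliable dose, which limited evidence puts near 0.3 U/ml. Pick vacuoles by phase contrast, and measure the background-subtracted intensity of each.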